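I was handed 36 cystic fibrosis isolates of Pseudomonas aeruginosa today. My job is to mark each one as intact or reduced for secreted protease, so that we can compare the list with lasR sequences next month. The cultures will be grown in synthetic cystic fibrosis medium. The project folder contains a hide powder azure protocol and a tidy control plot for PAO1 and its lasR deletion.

That plot tempts me, but it only vouches for PAO1. In a clinical background, a lasR mutant can keep its hide signal while losing most of its casein and elastin activity. If I follow the folder, I could label deficient isolates intact and then puzzle over mismatches of my own making.

I will therefore base the calls on skim milk agar and Elastin-Congo Red. I need replicate filtrates adjusted to one harvest OD600 equivalent, with each tested for both clearing and A495. Wild-type dilutions will give me relative activities, and medium and heated filtrate will show the background. I should also ask for clinical parent and mutant pairs.

Before opening the sequences, I will fix thresholds between the proficient and deficient controls. Retaining both activities earns an intact label. Losing both earns a reduced label, however blue the hide tube turns. I will repeat anything borderline or split and list lasting splits by substrate.

There is too little evidence to say how often hide powder fails, so I may run it on spare aliquots to see.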